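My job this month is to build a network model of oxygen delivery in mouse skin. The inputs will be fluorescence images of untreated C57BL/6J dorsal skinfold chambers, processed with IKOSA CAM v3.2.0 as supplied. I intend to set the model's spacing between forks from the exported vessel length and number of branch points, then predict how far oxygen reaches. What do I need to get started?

The fork spacing would rest on software trained on chick membrane and fundus photographs. In chambers it reports up to about ten times the manual branch count, despite similar lengths and plausible overlays, so my modeled segments could be far too short. It probably turns thick vessels into meshes and repeats junctions, though counting rules may contribute. I will inspect the widest vessels first, fix a capillary rule, and trace and skeletonize every image myself. The model will use the junctions I count from those skeletons.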